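A dissected lymph node comes with its capsule and bits of vessel. Bacteria caught there grow on the plate alongside those from the immune tissue, so even a strain that never enters can appear to have done so.

In a flow chamber, unattached bacteria remain among the attached ones and are stained with them. A mutant that hardly forms biofilm thus seems only mildly impaired, unless the chamber is flushed. Both assays gain a false floor from neighbouring material.

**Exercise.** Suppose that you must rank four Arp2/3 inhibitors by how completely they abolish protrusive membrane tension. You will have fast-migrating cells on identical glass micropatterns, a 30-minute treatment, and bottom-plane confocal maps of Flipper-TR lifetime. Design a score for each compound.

**Solution.** The effect lies at a boundary, where the instrument may not separate the target from what adjoins it. Such extra signal remains when the process of interest stops. Adhered membrane corresponds to the node tissue or biofilm, and free membrane rising at the outline probably supplies the floor. On glass, the adhered membrane reads about 0.25 ns shorter. Scored by edge minus centre, a fully effective inhibitor would look partial.

The resulting 1–2 µm rim is independent of actin dynamics and, unlike loose bacteria, can't be rinsed away. Measure it on the same patterns in cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Subtract this profile from each of the others, then fit the slope from beyond the rim to about 10 µm inward. Vehicle-treated cells should show a roughly linear decline. Rank the compounds by the fraction of that slope they remove.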